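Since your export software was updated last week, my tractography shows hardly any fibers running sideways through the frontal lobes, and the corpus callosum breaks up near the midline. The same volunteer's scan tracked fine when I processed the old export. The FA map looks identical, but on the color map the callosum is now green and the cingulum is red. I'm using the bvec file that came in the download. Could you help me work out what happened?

The new export has almost certainly swapped the x and y gradient components relative to the image. That exchanges red and green and derails tracking while leaving FA unchanged. You shouldn't need a rescan.

1. Compare the old and new bvec files. If the images are stored in the same orientation, the first two rows should appear exchanged.
2. Swap those rows in a copy of the new file, then rerun from eddy onward.
3. Run MRtrix's dwigradcheck, since a remaining sign flip won't show on the color map.
4. Confirm that the callosum is red and tracks across the midline, and the cingulum is green.

If it still fails, reconvert the original DICOMs with dcm2niix. Check every export since the update, and send both bvec files to whoever maintains the exporter.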